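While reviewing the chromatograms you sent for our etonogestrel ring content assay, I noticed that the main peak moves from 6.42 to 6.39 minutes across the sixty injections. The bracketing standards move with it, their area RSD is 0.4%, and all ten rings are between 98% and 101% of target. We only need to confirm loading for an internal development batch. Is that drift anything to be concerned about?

No, that drift is nothing to worry about. A shift of 0.03 minutes is under two seconds, or about 0.5%, which is normal over sixty injections and usually reflects a slight change in column temperature or mobile phase composition.

The standards move with the samples, supporting the peak's identity, and their 0.4% area RSD shows that the response stayed steady. With all ten rings at 98% to 101% of target, your loading is confirmed and you can use the batch without repeating anything.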